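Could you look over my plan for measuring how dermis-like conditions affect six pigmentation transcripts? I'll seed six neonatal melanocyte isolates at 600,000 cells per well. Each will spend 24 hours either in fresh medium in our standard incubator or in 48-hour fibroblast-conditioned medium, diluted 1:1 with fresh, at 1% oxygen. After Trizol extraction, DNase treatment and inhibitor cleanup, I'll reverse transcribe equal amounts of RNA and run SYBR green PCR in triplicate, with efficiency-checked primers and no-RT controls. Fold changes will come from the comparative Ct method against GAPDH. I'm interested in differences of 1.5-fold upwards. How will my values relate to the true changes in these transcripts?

What I see this readout measuring is each target relative to GAPDH, so a rise in GAPDH looks exactly like a fall in the target.

Could conditioned medium move GAPDH? Growth factors and partly spent nutrients might, but after 1:1 dilution I would expect a modest effect. The oxygen worries me much more. GAPDH is a glycolytic gene induced by HIF-1, and 24 hours at 1% oxygen could raise it roughly two- to threefold. Just 0.6 cycles would reach your 1.5-fold threshold.

If none of your targets changed and GAPDH doubled, I would see all six apparently halved, consistently across isolates. A true doubling would vanish. Equal RNA input doesn't prevent this, because the calculation still divides by GAPDH.

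I therefore expect your fold changes to be systematically too low, by whatever factor GAPDH rises, creating or exaggerating repression and hiding induction. I would normalise to the geometric mean of two or three references, such as TBP, RPLP0 and B2M, after checking their stability under these conditions. Since you load equal RNA, compare raw GAPDH Ct values too: an earlier Ct in the treated cells, with the other references steady, would reveal the size of the bias.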